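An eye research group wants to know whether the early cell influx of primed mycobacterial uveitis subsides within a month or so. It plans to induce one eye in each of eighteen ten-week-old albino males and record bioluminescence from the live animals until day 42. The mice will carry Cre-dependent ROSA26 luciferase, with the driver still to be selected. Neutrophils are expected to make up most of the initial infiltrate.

**1. Which driver suits this aim?**

LysM-Cre does, producing modest contrast between eyes that is highest at roughly day 2. S100A8-Cre seems a better fit for neutrophils, yet its acute contrast is unreliable in these live mice, for reasons still unresolved. The group could be left with no peak whose decline it could follow.

**2. How should the time course be obtained?**

Use uninjected fellow eyes and add primed controls given 1 µl of PBS intravitreally. Schedule baseline, day 2, day 7 and weekly sessions. From ten minutes after luciferin, capture three or four images at three minutes each. Plot (injected eye flux − fellow eye flux) / head fur flux for both groups.

**3. Would a return to baseline mean that the eye had healed?**

No. LysM-Cre contrast is lost after about five weeks despite continuing low-grade uveitis. It reflects myeloid cells collectively and gives no cell count. The group should track the acute wave with LysM-Cre, assess remaining disease by optical coherence tomography, and measure neutrophil share by Ly6G cytometry.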